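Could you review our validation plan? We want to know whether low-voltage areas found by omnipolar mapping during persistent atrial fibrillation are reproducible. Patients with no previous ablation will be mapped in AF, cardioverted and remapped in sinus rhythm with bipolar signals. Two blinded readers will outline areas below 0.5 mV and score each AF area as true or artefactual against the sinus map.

Your sinus map examines the atrium at a fraction of its rate in AF. Tissue whose voltage falls only during rapid activation will look healthy, and both readers will score it as artefact. This may account for the large majority of areas that disappear.

Replace that reference with two complete bipolar maps before ablation, paced from the proximal coronary sinus at 600 ms and 250 ms. Do the fast one last, since it can restart AF. Hold equipment, settings and density constant, require 1:1 capture, and pause for hypotension. Patients who cannot sustain 250 ms need a separate analysis.

Give your readers three labels, using 0.5 mV throughout. Areas still low at 600 ms are fixed. Those that recover at 600 ms but fall again at 250 ms are functional. Those normal at both are unconfirmed. Reproducibility is the fixed and functional count divided by all AF areas tested at both rates.

The supporting evidence is limited, so check that your AF voltages really agree more closely with the fast map.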